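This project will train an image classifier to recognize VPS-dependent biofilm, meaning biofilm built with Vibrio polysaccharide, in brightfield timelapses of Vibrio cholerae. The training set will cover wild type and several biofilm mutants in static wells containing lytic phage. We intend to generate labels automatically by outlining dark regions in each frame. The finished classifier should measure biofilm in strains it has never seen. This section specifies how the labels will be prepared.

Some biofilm-defective V. cholerae mutants respond to at least one phage by forming aggregates that need no VPS and are absent from wild type. Labeling everything dark could teach the classifier to call these biofilm.

We will therefore run phage-treated ∆vpsL through the labeling procedure first. If it scores appreciably, we will remove objects above an area chosen to exclude its aggregates while retaining wild-type biofilms, using that limit for every strain. If size cannot separate them, matrix staining will supply the labels. Training will begin when ∆vpsL is almost free of positive labels and wild-type biofilms remain labeled.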